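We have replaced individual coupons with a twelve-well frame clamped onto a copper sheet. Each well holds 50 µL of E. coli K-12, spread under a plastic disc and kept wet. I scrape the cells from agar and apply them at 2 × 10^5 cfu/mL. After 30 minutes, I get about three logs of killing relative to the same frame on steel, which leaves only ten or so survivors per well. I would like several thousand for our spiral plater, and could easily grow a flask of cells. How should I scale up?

Keep growing the cells on agar, and scrape more plates if necessary. Liquid-grown cells are harder for copper to kill, so the flask would change your result.

Then raise the density in 1/500 nutrient broth, keeping your 30 minutes. With R = log10(steel count / copper count), expected survivors = density × volume × 10^(−R). At 10^8 cfu/mL, each 0.05 mL film should leave about 5,000.

A calculation of how much copper the extra cells can bind may suggest that killing will collapse. On the wet metal, however, R tends to stay roughly constant from 10^5 to 10^9 cfu/mL, possibly because the sheet keeps supplying ions. If you ever want a different R, run a time course.

The evidence is limited and other labs' results are mixed, so check this in your frame. Load 10^6, 10^7 and 10^8 cfu/mL side by side from each of three independent cultures. Regress R on log10 density, and see whether the slope's confidence interval excludes a change you would care about. Wells without survivors give only lower bounds on R.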